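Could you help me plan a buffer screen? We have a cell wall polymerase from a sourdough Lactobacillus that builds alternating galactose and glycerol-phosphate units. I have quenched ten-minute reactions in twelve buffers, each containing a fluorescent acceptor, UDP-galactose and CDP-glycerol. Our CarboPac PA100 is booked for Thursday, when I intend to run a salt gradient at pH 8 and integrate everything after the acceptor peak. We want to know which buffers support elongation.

Put those samples on a gel before Thursday. On your column, galactose pulls a short chain earlier and glycerol-phosphate pushes it later, so an acceptor can gain five or more repeats and hardly move. Your integration would reject buffers that support slow elongation.

1. Prepare no-enzyme, no-acceptor and single-donor controls, plus a reaction in a buffer known to work.
2. Mix each quenched sample with an equal volume of 2 M sucrose.
3. Separate on 25% polyacrylamide, with unreacted acceptor on every gel. Check that known short products separate from it, because single-repeat resolution is not assured.
4. Image the fluorescence, then stain with Alcian blue and silver. Staining is the established readout, but the tag should help reveal very short chains that stain poorly.
5. Accept a buffer if it gives an acceptor-dependent ladder or smear distinct from the acceptor and single-transfer bands.

Use your column booking for single transfers or long polymer. The cancellation is known from only one polymerase family, so also inject a few gel-positive samples to see what your column misses.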